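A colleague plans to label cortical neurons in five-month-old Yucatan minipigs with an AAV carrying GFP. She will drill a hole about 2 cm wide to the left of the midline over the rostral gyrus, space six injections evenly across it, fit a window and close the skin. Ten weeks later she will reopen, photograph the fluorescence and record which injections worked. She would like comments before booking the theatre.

The even spacing should change. In pigs like these, lateral sites end up under bone by the time of reopening, while medial sites stay in view. Her photographs could therefore record a good injection as a failure. The observations are limited, so nobody can tell her how many sites she would lose or what distance from the rim is safe.

She should move the injections toward the midline side of the hole, keeping clear of the sagittal sinus and cortical vessels. She should also photograph the surface and mark each site against the vessel pattern.

At ten weeks, she should find every site from that map before scoring any. Where bone covers one, she should extend the hole, resecure the window and only then check fluorescence. A site that is exposed but dark needs a different explanation. An opaque membrane sometimes grows beneath the window, and if she finds one she should remove it and fit a new window.

I would approve the plan once it includes medial placement, the map and time to uncover buried sites.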